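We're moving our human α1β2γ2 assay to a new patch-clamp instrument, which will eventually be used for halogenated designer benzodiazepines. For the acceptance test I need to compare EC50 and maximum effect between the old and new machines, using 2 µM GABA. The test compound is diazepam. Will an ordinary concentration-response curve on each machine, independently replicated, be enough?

Yes. An additional curve in flumazenil is needed when a benzodiazepine looks inactive, because some with a 4′ halogen inhibit these receptors only under that condition. Your compound is diazepam, which has no 4′ halogen and clearly potentiates, so you have no inactivity claim to check. Pre-apply each concentration without GABA, then apply it with GABA and normalise to matched vehicle runs. Keep solutions and timing alike on both instruments, fit EC50 and maximum potentiation, and base acceptance on those standard curves.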